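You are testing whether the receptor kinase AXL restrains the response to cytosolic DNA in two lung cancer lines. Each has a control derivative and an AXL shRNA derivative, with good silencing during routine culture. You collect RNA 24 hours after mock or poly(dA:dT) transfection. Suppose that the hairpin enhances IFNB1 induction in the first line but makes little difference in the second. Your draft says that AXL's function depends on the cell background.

**1. Which other explanation needs attention before you submit?**

The second line may have lost its knockdown during treatment. Poly(dA:dT) can return a silenced mRNA to control levels without raising it in control cells. A difference in the durability of silencing could then look like a difference in AXL function. The evidence for this behaviour is slim, and protein recovery is unproven, so let your own samples decide.

**2. Which numbers would expose the problem?**

Run AXL qPCR on the very RNA used for IFNB1. With ΔCq defined as AXL Cq minus reference Cq, compute R = 2^−(ΔCq_shAXL − ΔCq_control) for each background under each treatment. Test the shRNA-by-stimulus interaction on ΔCq for both genes. A low mock R with a stimulated R near 1 makes that background's null result uninformative.

**3. What would then settle the biological question?**

Remove AXL by CRISPR or inhibit it acutely in both backgrounds, and see whether overexpression lowers induction. Stimulate with cGAMP before naming STING, since poly(dA:dT) can also trigger RIG-I.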